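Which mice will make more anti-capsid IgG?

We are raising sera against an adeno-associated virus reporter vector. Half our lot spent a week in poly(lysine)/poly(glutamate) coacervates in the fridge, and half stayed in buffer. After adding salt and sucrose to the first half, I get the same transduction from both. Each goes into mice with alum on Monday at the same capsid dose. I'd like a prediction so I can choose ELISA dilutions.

Bet on the buffer group, and start your dilutions low enough to catch weak responders. Matching transduction doesn't establish matching immunogenicity, even without heat exposure. You're also injecting the coacervate's polypeptides. People often hope polylysine will boost the response, but here it and its partner more likely get in the way, perhaps by blocking epitopes or tying up alum. The evidence is thin and comes from a different parvovirus, so verify the direction yourself. Adding groups given free vector in release solution, with and without polypeptides, will help locate any loss.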